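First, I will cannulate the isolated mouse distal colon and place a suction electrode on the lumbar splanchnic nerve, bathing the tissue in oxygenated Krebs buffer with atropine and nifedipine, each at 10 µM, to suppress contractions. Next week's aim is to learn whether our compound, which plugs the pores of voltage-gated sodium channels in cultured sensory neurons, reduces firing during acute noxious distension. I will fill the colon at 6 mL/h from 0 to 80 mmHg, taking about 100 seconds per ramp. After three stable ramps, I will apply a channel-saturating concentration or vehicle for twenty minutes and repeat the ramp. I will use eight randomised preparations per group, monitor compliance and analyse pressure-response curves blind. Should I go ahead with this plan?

At 6 mL/h, a 100-second ramp delivers about 170 µL, which is a sensible volume for a few centimetres of mouse colon. Pressure rises by an average of 0.8 mmHg per second, so you spend very roughly fifty seconds above 40 mmHg, in the noxious range. A gradual ramp could underrepresent rapidly adapting responses, which would matter if your compound acted on a particular mechanical sensor. However, sodium channels carry the spikes however the stretch is detected, and even ten spikes per second would give you hundreds to count.

Drug access is the next question. With an effective diffusion coefficient of about 100 square micrometres per second, a small molecule crosses 200 micrometres of tissue in several minutes. Many splanchnic endings lie near the outer surface or in the mesentery, and their axons also run through the bath. Twenty minutes at a saturating concentration should therefore be enough.

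Could atropine and nifedipine mask the effect? Both can touch sodium channels at high concentrations, but at 10 µM their main action is on the muscle, and distension still evokes robust firing. They are present in both groups, and your three baseline ramps will show that there is a response left to inhibit. With the muscle already relaxed, there is also little room for your compound to reduce firing by softening the wall, and your compliance measurements would reveal that.

That leaves rundown and noise. Repeated distension can weaken responses, but the vehicle group experiences the same ramps and delay. If responses normalised to baseline vary by about 20 percentage points, eight preparations per group give a standard error of 10 points on the difference. You could reliably detect a reduction of around 30 per cent, a modest demand for saturating pore block.

Go ahead as planned. I am fairly confident that this design will give you a clear answer about whether the compound reduces firing during acute noxious distension.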